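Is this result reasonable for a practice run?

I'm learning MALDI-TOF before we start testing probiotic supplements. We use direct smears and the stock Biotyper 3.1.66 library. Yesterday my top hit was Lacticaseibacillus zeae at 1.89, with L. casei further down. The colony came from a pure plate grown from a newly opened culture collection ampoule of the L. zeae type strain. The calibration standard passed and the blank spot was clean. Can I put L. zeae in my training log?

Yes, log it as L. zeae, noting the modest score. That name at 1.7–2.0 is suspect when an unknown colony from a supplement is smeared directly and searched against your library. It is then most likely L. rhamnosus, despite that species' numerous reference spectra, and L. rhamnosus PCR is the first test to run.

Your colony came from an authenticated L. zeae type strain, so the match simply agrees with its known identity. There is no need for PCR. If you want a stronger spectrum, try respotting with 70% formic acid.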